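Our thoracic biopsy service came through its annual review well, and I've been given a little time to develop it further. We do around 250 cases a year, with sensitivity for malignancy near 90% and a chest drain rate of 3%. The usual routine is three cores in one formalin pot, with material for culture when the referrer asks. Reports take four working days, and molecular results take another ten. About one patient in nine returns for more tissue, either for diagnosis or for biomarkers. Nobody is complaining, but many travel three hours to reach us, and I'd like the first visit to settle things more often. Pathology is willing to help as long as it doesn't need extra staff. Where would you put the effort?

I'd put the effort into making the same tissue go further, starting with splitting the cores between two pots. Pathology can use one block for diagnosis and reserve the other for molecular work, since repeated sectioning exhausts small biopsies.

- Aim for four 18G or 20G cores through one coaxial needle where safe, targeting enhancing or PET-avid tissue.
- Ask pathology to cut spare sections at the outset and limit initial stains, usually to TTF-1 and p40 for suspected non-small cell cancer.
- Agree on reflex biomarker testing with 6 to 48 hours of fixation, and have tumour content reported by day four so that shortfalls surface early.
- After coring lung lesions, aspirate through the introducer before withdrawing. Keep a sterile portion for culture whenever infection is plausible, and put the rest in formalin for a cell block, which can catch cancers that even good-looking cores miss. The gain varies, so log diagnoses made only this way.

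First, spend an afternoon sorting last year's roughly 28 returns by cause. Exhausted blocks favour this plan, whereas missed or necrotic targets call for better imaging review before booking. On-site cytology helps with those too, but takes staff time, so I'd reserve it for repeats.

Before recalling anyone for biomarkers alone, try plasma tumour DNA drawn locally. It works best in advanced disease, and a negative result still needs tissue.

Review returns and drain rates after a year. Getting to one in fifteen would spare about eleven people the journey.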